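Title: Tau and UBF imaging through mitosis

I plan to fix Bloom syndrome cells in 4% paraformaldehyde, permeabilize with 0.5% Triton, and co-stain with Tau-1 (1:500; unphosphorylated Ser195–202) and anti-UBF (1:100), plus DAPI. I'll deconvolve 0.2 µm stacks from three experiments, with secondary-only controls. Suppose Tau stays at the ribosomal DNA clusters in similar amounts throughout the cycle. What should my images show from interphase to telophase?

I can use UBF as my landmark because it stays on previously active ribosomal DNA through mitosis, even after the nucleolus disassembles.

My main hesitation is that Tau-1 needs an unphosphorylated epitope, and Tau phosphorylation rises in mitosis. Could the foci vanish while Tau stays put? That would require most of the ribosomal DNA-bound pool to become phosphorylated at this particular site. The mitotic rise largely concerns cytoplasmic Tau and need not extend to this small pool, and Tau-1 is known to stain the nucleolar organiser regions of mitotic chromosomes. Some dimming is possible, but disappearance seems unlikely. I would only need phosphatase treatment or a phosphorylation-independent antibody to claim constant total Tau or to interpret a drop.

So I expect Tau-1 to overlap or closely adjoin UBF at every stage. In interphase, I should see clustered puncta inside DAPI-poor nucleoli, condensing into discrete foci in prophase. At metaphase, there should be several spots or doublets on the acrocentric chromosomes, up to about ten in a diploid cell. These should split between the two chromosome sets in anaphase, each receiving roughly half the signal, then gather into the reforming nucleoli of both daughters in telophase.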